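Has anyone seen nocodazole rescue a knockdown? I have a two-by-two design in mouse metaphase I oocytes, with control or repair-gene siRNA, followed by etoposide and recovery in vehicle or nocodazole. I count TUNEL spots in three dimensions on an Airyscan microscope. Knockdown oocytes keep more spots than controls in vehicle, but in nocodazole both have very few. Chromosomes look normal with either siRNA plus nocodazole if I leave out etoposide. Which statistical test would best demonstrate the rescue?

Most people would test the siRNA-by-drug interaction, but a loss of labelling in both nocodazole groups could produce that interaction with no rescue at all. Damage plus recovery without a spindle disorganises bivalents, and TUNEL then misses persisting breaks, probably because its enzyme cannot reach them. Better resolution cannot reveal unlabelled ends. Your etoposide-free controls lack one of the two conditions needed for the change.

Start by scoring cruciform shape and SMC3 and SMC4 axes on spreads from all four recovered groups. Do not compare spot counts across groups with different structure.

Then run alkaline comets on undamaged, freshly damaged and recovered oocytes from each combination, adding neutral comets if you mean double-strand breaks specifically. Work out (recovered − undamaged)/(freshly damaged − undamaged) for spots and tails in each replicate. Rescue requires nocodazole to reduce the comet fraction in the knockdown. It is unlikely, since nocodazole impairs repair-factor recruitment, which you can check through the chromosome-to-pole ratio of phosphorylated MDC1.

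Until then, report the low counts as probable under-detection that leaves the extent of repair unknown.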